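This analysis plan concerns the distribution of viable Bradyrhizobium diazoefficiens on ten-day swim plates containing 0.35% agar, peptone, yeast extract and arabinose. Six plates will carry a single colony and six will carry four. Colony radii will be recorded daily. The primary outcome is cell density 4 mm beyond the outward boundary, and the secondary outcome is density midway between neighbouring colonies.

Most analysts would begin by assigning the boundary a broth turbidity threshold and projecting an exponential tail, obtaining about 10⁵ CFU/ml. We will count directly, because that projection can be 100-fold too low. Hazy agar can mask cells, and motile cells appear to outrun visible growth.

Our planning values are 10⁷ CFU/ml for the primary outcome and 10⁸ for the secondary. They derive from one strain on four-colony plates, so their extension to single colonies is an inference that we will check.

A pilot transect will continue to the detection limit. Sampling will proceed inward, with an uninoculated plate as the blank. Agar (100 µl) will be mixed with diluent (900 µl), vortexed for 30 seconds, shaken for 10 minutes and revortexed. Triplicate 20 µl drops will span total dilutions of 10⁻² to 10⁻⁶, or 10⁻⁸ if turbid, and be read after about five days. Density will equal mean colonies/(0.02 ml × total dilution).

High counts will not be excluded as carryover without microscopy of tagged cells. Any claim of killing between colonies will require live/dead staining and outgrowth testing.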